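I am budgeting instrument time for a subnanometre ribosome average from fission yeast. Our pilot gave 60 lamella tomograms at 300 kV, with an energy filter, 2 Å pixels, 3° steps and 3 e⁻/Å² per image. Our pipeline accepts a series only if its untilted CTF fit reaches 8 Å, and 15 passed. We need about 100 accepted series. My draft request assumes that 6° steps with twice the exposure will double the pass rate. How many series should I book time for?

The rings that your pipeline fits are summed from every depth of the lamella, and each depth has its own defocus. In a thick slab the outer rings fall out of step, which is probably why fitted resolution tracks local thickness. Doubling the exposure in your range lifts the confidence score but hardly moves that resolution. With unchanged milling, you should therefore still expect about a quarter to pass, which means collecting about 400 series.

To bring that number down, put time into thinner lamellae.

1. For all 60 pilot series, including the rejects, find the view at zero tilt to the lamella, allowing for the milling angle. Tabulate fitted resolution and score as separate quantities.
2. Measure the local thickness of each reconstruction and graph fitted resolution against it.
3. Identify the thickness below which most series reach 8 Å. Mill to that, and place acquisitions in the thinnest regions. Roughly 180 nm is a reasonable opening ceiling for averaging, but it does not guarantee your cutoff.
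4. Prepare a small batch and confirm that thickness fell and the fits extended. The relationship is correlational, so the budget should rest on this check. Compare any exposure settings only between equally thick regions, and give no credit for score alone.
5. Divide 100 by that batch's pass fraction. If half passed, for example, you would book 200 series.

I would also keep the 3° steps. Across ±60°, the image count is 120/increment + 1, so your 123 e⁻/Å² is spread over 41 views, whereas 6° leaves 21. Although per-particle refinement seems to benefit from stronger images, steps that coarse tend to worsen patch tracking, ribosome picking and the final average. Your draft could thus cost map quality without admitting any more series.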